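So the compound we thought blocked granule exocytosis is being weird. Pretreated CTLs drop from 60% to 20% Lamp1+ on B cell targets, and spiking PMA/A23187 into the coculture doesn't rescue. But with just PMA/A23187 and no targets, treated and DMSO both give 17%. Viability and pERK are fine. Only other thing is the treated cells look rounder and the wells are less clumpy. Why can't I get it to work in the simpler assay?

Your compound probably blocks adhesion rather than exocytosis itself. Rounder cells and fewer clumps point to LFA-1, talin or actin. PMA/A23187 bypasses TCR signalling but not the integrin contact needed for full release. Alone, it likely measures only contact-independent release, which the compound spares, hence 17% either way and about 20% on targets. This contact dependence may not hold in every system, so check it in yours:

1. Measure conjugates between dye-labelled CTLs and targets after 10 minutes. I'd expect fewer with treatment.
2. Add blocking anti-LFA-1 (10 µg/mL) to the coculture, with and without PMA/A23187. It should mimic the compound, with little further effect when combined.
3. Test binding to ICAM-1-coated wells with PMA versus 1 mM manganese. Rescue by manganese suggests defective integrin activation, while no rescue suggests direct LFA-1 blockade or impaired spreading.

If conjugates are normal, image actin and granule polarisation. For a target-free assay, try plate-bound anti-CD3 with and without ICAM-1.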